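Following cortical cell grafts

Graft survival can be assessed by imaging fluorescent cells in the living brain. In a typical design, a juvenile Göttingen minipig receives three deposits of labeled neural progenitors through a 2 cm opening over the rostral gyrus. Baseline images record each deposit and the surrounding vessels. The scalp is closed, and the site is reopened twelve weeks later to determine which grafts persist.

Most surgeons would first spread the deposits across the opening. However, a growing skull remodels and can cover lateral cortex, making a living graft appear lost. Instead, position the hole so that the grafts lie in its medial half, spaced front to back and clear of the sagittal sinus and its veins. Before scoring a graft as absent, follow its vessels to the rim, extend the opening laterally, and image again. This advice rests on qualitative observations in Yucatans, so verify the direction in Göttingens by measuring graft-to-rim distances at both operations.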